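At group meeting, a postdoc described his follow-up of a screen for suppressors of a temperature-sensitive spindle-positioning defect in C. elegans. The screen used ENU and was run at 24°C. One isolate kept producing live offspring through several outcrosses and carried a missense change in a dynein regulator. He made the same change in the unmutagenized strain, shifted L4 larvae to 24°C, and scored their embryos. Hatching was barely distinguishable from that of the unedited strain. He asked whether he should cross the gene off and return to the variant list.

He should keep the gene for now and repeat the assay at slightly lower temperatures. The screen selected an entire genome, and outcrossing while selecting survivors can preserve variants that assist the main suppressor. Stripped of those, the edit might improve spindle positioning without improving it enough for embryos to live at 24°C. Hatching would then stay near zero for a real suppressor. The full test goes as follows.

1. Complete the strain set. Revert the change in the isolate, introduce it into wild type, and obtain another independent edit in the parent.
2. Locate the parent's threshold by lowering the temperature from 24°C in 0.5°C steps until some embryos hatch. A modest improvement should be visible there.
3. Test every strain at the threshold, at 24°C and at each step between. A reasonable starting set is 24, 23.5 and 23°C. Settle the conditions before scoring the edited lines, and report all of them.
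4. Include the parent and isolate at each temperature. Put a probe beside the plates and use the same stage and length of shift throughout, because a half-degree discrepancy could create or erase an apparent rescue.
5. Divide hatched embryos by embryos laid for each mother, and compare strains within a temperature.
6. If the edit harms otherwise wild-type worms, multiply the single-mutant viabilities to get the expectation without interaction. For instance, 0.20 and 0.80 would predict 0.16.

If reversion removes rescue, the change is necessary in the isolate. If the recreated allele rescues only in cooler conditions, it is a partial suppressor by itself, and better survival of the isolate suggests background contributors. He should confirm rescue in the independent line and, if possible, watch the spindles directly. Rejection is justified only when reversion changes nothing and the edit fails even near the threshold.

How often this problem occurs is unknown, and no fixed offset suits every mutant, which is why he must measure his own parent's threshold.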